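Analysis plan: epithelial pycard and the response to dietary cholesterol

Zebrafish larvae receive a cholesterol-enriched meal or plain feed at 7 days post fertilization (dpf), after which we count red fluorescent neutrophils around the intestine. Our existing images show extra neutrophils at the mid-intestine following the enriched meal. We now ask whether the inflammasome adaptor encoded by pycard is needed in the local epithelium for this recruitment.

**Intervention.** Larvae will swim in 20 µM unconjugated pycard splice-blocking morpholino, or matched control, from 6 dpf. Feeding will begin 24 hours later, and exposure will continue until counting. Egg injection would fade too early and also affect leukocytes. Gavage and carriers are unnecessary because pinocytosis delivers enough active oligo to specialized mid-intestinal enterocytes.

**Primary comparison.** For each oligo, we will subtract the mean mid-intestinal count on plain feed from that on enriched feed. We will test whether this increase is smaller after knockdown, accounting for clutch.

**Verification.** Because supporting evidence is sparse, parallel groups will receive fluorescein-tagged target or control oligo. We will sort labelled cells from 50–100 pooled intestines per group and compare transcript levels by quantitative RT-PCR. A second oligo and graded doses will test specificity, while food containing fluorescent microspheres will reveal altered intake or transit.

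**Interpretation.** Depletion will be incomplete and local. Unchanged recruitment will not exclude a role for pycard, particularly in the anterior intestine, where much fat is absorbed.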